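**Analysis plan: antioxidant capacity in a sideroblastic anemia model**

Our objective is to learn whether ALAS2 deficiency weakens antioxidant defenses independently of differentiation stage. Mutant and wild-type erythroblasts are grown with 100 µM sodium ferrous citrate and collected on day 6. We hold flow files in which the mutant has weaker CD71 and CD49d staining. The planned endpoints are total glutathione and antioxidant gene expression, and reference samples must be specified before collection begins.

Reference samples will be chosen by morphology. When heme is scarce and iron accumulates, CD71 and CD49d can decline together in less mature cells. Matching on them could pair young mutants with old controls and pass off a stage difference as an antioxidant defect.

1. A blinded scorer will classify May-Grünwald-Giemsa cytospins into proerythroblasts and basophilic, polychromatic and orthochromatic erythroblasts, relying chiefly on cell size and nuclear condensation. These counts will determine which culture is behind.

2. Iron loading will be assessed by Prussian blue and a labile iron probe, with and without added iron.

3. Parallel mutants will receive 1 mM 5-aminolevulinic acid. Increased heme, additional late forms and fewer ring sideroblasts will support a heme-dependent maturation defect.

4. If mutants lag, we will collect unsorted wild type around day 4.5 and verify that it is no more mature than day 6 mutants. Glutathione and expression will each need this comparison. Only deficits that persist will be considered unlikely to result from delay alone.

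The marker reversal is thinly documented and morphology is imperfect, so we will disclose both rankings.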